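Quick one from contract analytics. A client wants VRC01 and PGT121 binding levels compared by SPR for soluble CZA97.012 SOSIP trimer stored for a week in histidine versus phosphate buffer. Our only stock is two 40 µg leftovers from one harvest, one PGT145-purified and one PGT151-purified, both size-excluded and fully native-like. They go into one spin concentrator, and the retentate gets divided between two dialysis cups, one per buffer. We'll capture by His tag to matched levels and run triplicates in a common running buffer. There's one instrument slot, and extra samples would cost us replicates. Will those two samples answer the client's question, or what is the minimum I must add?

Start with what each leftover brings along. An antibody column selects molecules as well as cleaning them, so PGT145 and PGT151 may have enriched somewhat different glycan or conformational populations, even though both preparations look native-like. That would matter if one went into histidine and the other into phosphate. Here they meet in one concentrator before being divided, so both cups receive the same mixture. Any leached antibody or residual elution salt that survived size exclusion is shared in the same way.

The concentrator can lose protein or encourage some aggregation, but that also happens before the split. The dialysis cups may adsorb slightly different amounts afterwards, and capturing to matched levels takes care of that, because you compare binding for the same mass of trimer. Even with sizeable losses, 80 µg is ample starting material for these captures.

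Histidine deserves a closer look, since its imidazole ring can compete with a His tag for nickel. However, the trimer is diluted for capture, loading is matched, and the antibodies bind in a common running buffer after the storage buffer has washed away. Neither histidine nor phosphate is therefore present to alter the binding step. Any lasting change they caused during the week is what the client wants measured.

Would another sample earn its place? A fresh reference would show how much binding was lost over the week, but the request is how the two buffers compare. Separate purification arms would likewise answer a different question at the cost of replicates. Your triplicates describe measurement precision for one cup per buffer, which suits a comparison of this size.

Yes, those two samples will answer the client's question, and you need add nothing. Pool, split, store and run the triplicates as planned. I am confident in the design, because both buffers start with the same material.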